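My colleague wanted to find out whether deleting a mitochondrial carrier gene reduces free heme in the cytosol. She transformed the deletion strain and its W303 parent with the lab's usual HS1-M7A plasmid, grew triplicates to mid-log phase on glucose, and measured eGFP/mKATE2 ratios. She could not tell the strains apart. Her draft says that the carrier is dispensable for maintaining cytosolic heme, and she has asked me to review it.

The conclusion is not yet supported, because the sensor may have been empty in both strains. M7A became standard in S288C-derived yeast, where a defective HAP1 allele raises free heme enough to fill about 20-50% of it. Hap1 works in W303, and M7A commonly holds only a few percent. This is normal for the background and does not signal heme deficiency, but it leaves a mutant almost no way to read lower.

I would ask her to put HS1 into both strains. Its reputation for saturation also comes from Hap1-defective cells, and in W303 it should be roughly 70% bound.

For each strain and sensor, she should measure a heme-depleted sample for R_empty and a permeabilized, hemin-saturated sample for R_full. Each ratio R then becomes an occupancy through (R − R_empty)/(R_full − R_empty).

She should examine the parent first. The W303 estimates rest on little data, and M7A sometimes loads considerably more, so her own baselines must show which sensor can fall well beyond replicate variation. Only an unchanged reading from that sensor would count against depletion.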